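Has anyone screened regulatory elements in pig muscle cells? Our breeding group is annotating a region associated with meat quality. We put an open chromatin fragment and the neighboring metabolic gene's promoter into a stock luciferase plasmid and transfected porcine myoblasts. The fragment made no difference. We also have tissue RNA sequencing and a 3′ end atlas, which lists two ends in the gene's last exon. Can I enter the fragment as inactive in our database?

For now, enter "no transcriptional enhancement detected, processing untested." Stock plasmids generally end luciferase with the SV40 late polyadenylation site, where nearly all transcripts get processed. An enhancer that helps cleavage at a weak site has nothing to improve there. Evidence for this comes from very few enhancers and promoters, so you will have to establish whether it applies in pig.

1. Find the proximal site in your atlas. It is probably weak if the short isoform stays below roughly 30% in most cell types.

2. Make the decisive change, which is to replace the SV40 site entirely with about 100 base pairs around that proximal site. Keep its upstream and downstream processing elements, but avoid the whole 3′UTR, which would bring in stability effects. You now have four plasmids, all with the pig promoter: SV40 without the fragment (A), SV40 with it (B), proximal without it (C), and proximal with it (D).

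3. Transfect equimolar amounts and normalize to your control reporter. B/A estimates the transcriptional effect, and (D/B)/(C/A) estimates the processing effect. Always give D/C too. It tells you whether output actually rose, whereas the processing ratio can climb merely because B dropped.

4. Verify any apparent gain in RNA. Transfect linearized plasmids, treat the RNA with DNase, and make cDNA with random primers. By qPCR, divide signal beyond the polyadenylation site by signal inside luciferase. Better cleavage should lower this read-through in D relative to C. Use actinomycin D to check for unchanged stability and 5′ RACE to check for an unchanged start site.

5. Delete or silence the element in myoblasts. Measure total mRNA and the long-isoform share, or run a northern blot. Include a treatment that activates the factors binding the element, because resting cells may show little. Isoforms can shift while total mRNA and protein barely move, so a brighter reporter does not promise more enzyme in muscle.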